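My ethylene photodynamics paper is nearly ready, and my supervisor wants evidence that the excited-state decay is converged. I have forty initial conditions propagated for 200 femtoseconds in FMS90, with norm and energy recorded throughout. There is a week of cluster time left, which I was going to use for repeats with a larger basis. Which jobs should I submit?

The usual move is to push omax toward 0.9 to admit more functions, but in FMS90 this can shrink the basis. The same number appears in |S(parent, child)| > omax at spawning and |S(child, existing)| < omax after back-propagation, where S denotes overlap. The first becomes restrictive near 0.9 and the second near 0.1. Both extremes can prolong decay without spoiling your conservation records.

Start instead with csthresh, which often matters more and does converge downward. Inspect coupling traces from a few low-threshold jobs and select a value that triggers at the foot of every peak. Hold poptospawn at 0.01 or lower and leave the standard widths alone.

Then submit your same forty initial conditions at omax 0.4, 0.5 and 0.6. Publish the middle curve, with the others as a sensitivity check on this empirically chosen interval. If they separate, count the spawns accepted and those refused by each inequality. If they coincide, claim stability. Establishing accuracy would take a comparison with exact quantum dynamics.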